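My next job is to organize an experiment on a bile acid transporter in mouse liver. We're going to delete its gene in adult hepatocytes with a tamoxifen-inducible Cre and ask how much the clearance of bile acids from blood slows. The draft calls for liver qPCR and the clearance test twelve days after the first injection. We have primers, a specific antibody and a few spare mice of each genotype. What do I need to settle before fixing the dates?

The clearance test assumes that the transporter is gone, and the draft only tests whether its mRNA is gone. After inducible deletion, a membrane transporter can outlast its message by weeks, as can occur in kidney tubules. I don't know whether this liver protein will, so it is worth using the spare mice to find out. Otherwise I might take nearly normal clearance to mean that the transporter hardly matters when much of it is still there.

I'll work in this order.

1. I'll give a few knockouts and control littermates the same tamoxifen course that the main cohort will get, keeping some back for a later date.
2. On day twelve I'll take the same lobe from each sampled animal and divide the piece between RNA and a membrane preparation. That way both measurements describe the same tissue.
3. I'll run the qPCR and immunoblot the membranes, keeping the bands within the linear range and dividing each by its β-actin signal. The fraction of protein lost is one minus the mean knockout value over the mean control value.
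4. I'll stain sections too, so that I can see whether any remaining protein is concentrated in one part of the lobule.

Then I have three possible decisions. If RNA and protein are both about 90% lower, day twelve stands. If both are still high, I need to look at recombination and induce again. If the RNA is low and the protein isn't, I'll sample the reserved mice two to three weeks later. A longer wait with a short repeat course of tamoxifen would then be the first schedule to try, judged by the same blot.

I'll start the spare animals first and book the clearance test for the interval at which their liver protein is down about 90%.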